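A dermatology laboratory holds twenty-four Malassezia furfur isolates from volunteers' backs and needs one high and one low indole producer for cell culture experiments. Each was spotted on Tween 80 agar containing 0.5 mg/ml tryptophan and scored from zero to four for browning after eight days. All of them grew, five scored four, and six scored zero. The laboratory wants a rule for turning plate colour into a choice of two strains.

Rescreen the isolates on peptone-free mDixon, and retest the pale ones on a glucose medium containing sulfate. The procedure follows from how a score is generated.

As a rough model, colour = background + biomass × pigment made per cell.

The last term belongs to the strain and medium together. It is greatest when tryptophan provides the nitrogen and something else provides carbon, and sulfate or sulfide raises it further. Strains respond unequally, so the medium does not cancel out when all share one agar. A zero on Tween 80 agar at this dose can thus come from a capable producer. Missing sulfur may be the reason, although that is unproven.

It follows that the base must let production show. Combine, per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar, omitting peptone and ammonium.

Background is removed with uninoculated plates and each isolate's tryptophan-free control. Because colour saturates, test 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, photograph on days 4 and 8, and rank under an unsaturated condition. Include both colony and agar, since pigment accumulates in each.

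One medium cannot separate low capacity from a poor match. Incubate pale candidates for about ten days on 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar per litre. Browning reveals medium dependence. Evidence is too sparse to favour either base, so compare them on these candidates.

Biomass is removed by division. Over a week in liquid, calculate blank-corrected cell-free supernatant OD400 / culture OD600.

Lastly, colour represents only some indoles, so compare cultures with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter. Choose a confirmed high producer, and pair it with an isolate that grows comparably, stays pale on both bases and assays low.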